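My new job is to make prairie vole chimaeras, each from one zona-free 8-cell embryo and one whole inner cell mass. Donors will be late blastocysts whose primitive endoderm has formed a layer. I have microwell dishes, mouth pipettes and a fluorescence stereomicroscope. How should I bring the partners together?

One partner has to swallow the other, and the smaller has an epithelium on just one side. A sheet like that can remain uncovered if it starts out facing away, probably because polarised layers cannot spread over each other.

For me, that means endoderm could be stranded where trophectoderm should form. In mice, this produces blastocysts that implant but never reach term. Voles may differ, but with haphazard pairing I could lose pregnancies and wrongly blame my transfers.

I'll therefore aim the endoderm at the blastomeres, keeping the epiblast outermost. First I need a live endoderm marker that works in voles, because shape alone is an untested guide. I'll turn each ICM under fluorescence, attach it using the mouse dose of 300 µg/ml phytohaemagglutinin, rinse and recheck. CDX2 staining of trial pairs in both orientations should tell me whether endoderm-first contact gives a complete trophectoderm coat here too.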